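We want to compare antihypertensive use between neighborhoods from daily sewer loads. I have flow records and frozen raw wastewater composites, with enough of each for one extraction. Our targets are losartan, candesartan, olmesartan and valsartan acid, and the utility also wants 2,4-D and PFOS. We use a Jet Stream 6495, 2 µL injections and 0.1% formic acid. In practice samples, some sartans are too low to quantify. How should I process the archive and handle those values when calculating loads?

Settle the mobile phase before thawing anything, because many of those low values may become measurable. Although sartans respond best as [M+H]+, formic acid can leave most of their signal unrealized. On your source, using 1 mM ammonium fluoride instead can increase the response of most about tenfold. Treat that as a planning figure, since it has little independent confirmation and will not apply to every compound.

1. Prepare a mixed standard at 5–10 ng/mL. It must remain within the linear range after a tenfold or greater increase, or you will underestimate the benefit.
2. Inject replicates with each additive in both polarities. Flush thoroughly between them, keep fluoride waste apart from acids, and open the retention windows to catch shifted peaks.
3. Compute each gain as mean area in fluoride / mean area in formic acid.
4. Choose the additive according to the strongly affected targets. Expect 2,4-D and PFOS to differ by just tens of percent. They can be acquired in negative mode within the same run.
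5. Run a dilution series and set each limit where the weaker transition has a signal-to-noise ratio of 10. A few tenths of a ng/mL is a reasonable goal for sartans. Check the upper calibration range too.
6. Add labeled surrogates to practice wastewater and load it at neutral pH onto a mixed-mode weak anion exchanger. Wash out neutrals and bases with methanol, then elute with ammoniated methanol.
7. Calculate the matrix effect as 100 × (spiked extract area − unspiked extract area) / solvent standard area, aiming for 80–120%. Retain the surrogates, since valsartan acid can lose about a third of its response even after cleanup.
8. Process the archive. Load in mg/day equals wastewater concentration in ng/L × flow in L/day / 1,000,000. Divide by population to compare neighborhoods.

Report anything still unquantifiable as an upper bound, since entering zero would understate its load.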